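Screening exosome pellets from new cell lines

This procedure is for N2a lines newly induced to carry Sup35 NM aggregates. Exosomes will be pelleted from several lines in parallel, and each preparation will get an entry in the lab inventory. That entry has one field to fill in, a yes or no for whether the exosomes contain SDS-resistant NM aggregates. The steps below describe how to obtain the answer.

SDD-AGE detects assemblies that resist SDS, which migrate through agarose as a slow smear well behind the monomer. That becomes a limitation when two exosome preparations are to be called equivalent, because similar lanes can conceal marked differences in small oligomers that show up after glutaraldehyde cross-linking and SDS-PAGE. The inventory asks only whether SDS-resistant aggregates are present. SDD-AGE answers that directly, so no cross-linking is needed.

1. Clear the conditioned medium of cells and debris, then pellet and wash the exosomes. Cell fragments could otherwise carry aggregates into the sample.
2. Resuspend the pellets in PBS with protease inhibitors and keep them on ice to limit degradation.
3. Check a small portion for NM on an ordinary immunoblot. This tells you how much to load, so that scarce protein is not mistaken for a negative result.
4. Prepare a known aggregate-positive sample and exosomes from soluble-only cells. These show where polymers and monomer run.
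5. Add sample buffer to 2% SDS final and leave for about 10 minutes at room temperature. Do not boil, since heating can break up the aggregates that you want to detect.
6. Load a 1.5% agarose gel containing 0.1% SDS, and run it at low voltage to keep it cool. The large pores admit polymers too big for polyacrylamide.
7. Transfer to nitrocellulose by capillary blotting, which suits large assemblies, and probe for NM.
8. Inspect the controls first. The positive should give a high-molecular-weight smear, and the soluble-only sample should not. Repeat the run if either fails.
9. Reload any sample with too little NM signal to judge, using more material.
10. Enter "yes" for each preparation with a high-molecular-weight smear, and "no" for each adequately loaded preparation that shows only monomer.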